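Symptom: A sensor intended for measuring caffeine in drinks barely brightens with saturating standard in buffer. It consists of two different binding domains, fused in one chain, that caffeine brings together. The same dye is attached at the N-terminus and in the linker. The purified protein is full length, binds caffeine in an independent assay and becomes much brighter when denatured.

Likely cause: The dye is strongly quenched, but binding releases little of that quenching. The two dyes may be suppressing each other in both states, so adding quenchers is unlikely to help.

Remedy: Remove the linker label, even if double labelling works in your antibody sensors. Keep one N-terminal dye and place the domain with more accessible tryptophans immediately after its spacer, because quenching requires contact. Compare saturated-to-unbound fluorescence ratios for the old and new constructs, and test the reverse order too, since this advice derives from one other domain pair.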